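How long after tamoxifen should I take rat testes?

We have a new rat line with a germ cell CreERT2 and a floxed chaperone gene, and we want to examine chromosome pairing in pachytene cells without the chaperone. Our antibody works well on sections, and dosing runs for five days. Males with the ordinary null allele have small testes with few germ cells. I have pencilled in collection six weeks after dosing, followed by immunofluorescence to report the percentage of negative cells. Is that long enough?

It may be far too long. Spermatocytes can clear even a plentiful protein in days without dividing. If they then die, and the deficient cells behind them stall, the pachytene cells present at six weeks will mostly be those that never deleted the gene. You would see poor knockout efficiency and healthy pairing. The germ cell loss in your null males is a reason to expect a brief window, so run a pilot.

1. Take testes on the final dosing day and 2, 4, 6 and 8 days afterward, including tamoxifen-treated controls. If rats are limited, keep the three earliest points.

2. Count pachytene cells per tubule cross-section. Use peanut agglutinin to match stages, SYCP3 with H1t to recognize mid-to-late pachytene, and TUNEL to see where cells die. Spreads provide proportions only, so you need sections.

3. Co-stain for the chaperone, scoring zygotene and pachytene separately. A weaker band on a whole-testis blot could mean either less protein per cell or fewer cells.

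4. Multiply pachytene cells per tubule by their negative fraction to get usable yield. Pick the earliest day with a clear negative majority and nearly normal counts. This choice matters most, because holding out for complete depletion can leave you almost nothing to examine.

5. Watch for pachytene counts and negative fractions dropping together while zygotene stays negative. That suggests death or an earlier block. Confirm depletion in each rat you eventually use, since animals vary.

6. Count backward using the duration of rat pachytene. If your scored cells passed through zygotene while it still had chaperone and normal RPA2 foci, you are probably testing whether synapsis is maintained, and cannot say whether it can be established.

This schedule rests on limited mouse evidence, and rat spermatogenesis is slower. Add later dates if numbers remain steady and depletion is still improving.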